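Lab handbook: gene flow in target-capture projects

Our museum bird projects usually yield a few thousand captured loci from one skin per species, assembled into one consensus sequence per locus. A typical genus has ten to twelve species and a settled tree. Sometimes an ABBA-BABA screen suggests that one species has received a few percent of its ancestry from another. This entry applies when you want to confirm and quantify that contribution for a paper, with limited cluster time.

Test the event in bpp under several species sets, including all species, both with and without other major gene flow. With single sequences, decisive support for a few percent of introgression can appear or vanish with either choice, so one triplet cannot settle it.

1. Launch the all-species runs first, on a fixed tree, because each can take days. Time a pilot. Split loci into random halves to cut costs and provide replication.
2. Identify major gene flow elsewhere, including between ancestral and sister lineages, since triplet summary tests miss exchange between sisters. Fit candidates in both directions with `thetamodel = linked-msci`, which holds population size constant across each event. If an introgression time sticks at a divergence time, it may be misplaced, so try the adjoining branch, then both placements together.
3. Meanwhile, run triplets with different third species, and sets of about five containing lineages involved in the major events. Triplets can agree with each other and with ABBA-BABA yet conflict with larger sets.
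4. Fit the intermediate and full sets with and without the major events, because these alone can change the verdict. Simulating under a reduced model cannot reveal what it omits.
5. Give the introgression probability φ a uniform prior. For each direction, compute B ≈ Prior(φ<ε)/Posterior(φ<ε) at ε=0.01, then at 0.001 to check dependence on the cutoff. B>100 supports the event, and B≤0.01 rejects it.
6. Tabulate φ, its interval and B across sets, models and halves. Claim introgression only if support persists, including with all species. Otherwise, report conflicting verdicts as unresolved, since even the full analysis may be wrong.
7. Inspect donor and recipient θ intervals, because poorly estimated population sizes and chimeric consensus sequences are suspected causes. After a conflict, seek phased sequences and more individuals, especially of the recipient. This remedy is plausible but untested.

Evidence for this sensitivity is thin, so let your table show whether it affects your genus.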